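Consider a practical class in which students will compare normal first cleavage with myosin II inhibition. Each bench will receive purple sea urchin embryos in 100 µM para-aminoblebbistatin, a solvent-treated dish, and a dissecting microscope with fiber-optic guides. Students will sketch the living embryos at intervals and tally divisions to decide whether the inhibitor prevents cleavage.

Leaving the treated dish on the lit stage can produce the wrong conclusion. Arrested embryos begin to constrict under 5–7 minutes of intense white fiber-optic illumination and can go on to divide, although the inhibitor has never been removed. Students would then record a successful block as a failure. The treated stock should therefore stay covered, with a fresh aliquot withdrawn for each sketch.

It is not known whether ordinary microscope lighting has this effect, nor whether the cause is heating or loss of drug activity. Before class, expose one portion of arrested embryos to the lighting students will use, and hold another in darkness at the same temperature, checking that the lamps do not warm the water. Once solvent controls have cleaved, examine both together. Only marked furrowing or division indicates escape, because blocked embryos can lengthen, narrow slightly and become binucleate.

When both portions escape, review dose, dissolution and timing. When neither does, the lighting is suitable. When only the illuminated portion escapes, retest with less light and heat, and base the class tally on previously unexposed aliquots.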